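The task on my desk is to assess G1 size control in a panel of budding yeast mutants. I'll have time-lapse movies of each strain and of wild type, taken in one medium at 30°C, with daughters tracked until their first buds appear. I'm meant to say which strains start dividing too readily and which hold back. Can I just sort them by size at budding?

Daughters born equally large average nearly the same G1 in media giving doubling times of 86–124 minutes, so the slower they grow, the smaller they bud. Sorting by size would mix poor growers with strains missing a G1/S inhibitor.

I'll score time instead. With at least 100 daughters per strain, I'll form birth-size bins shared with wild type and average the gaps between median G1 minutes. Then I'll inspect gain in those bins. A briefer G1 plus lower gain points toward inhibitor loss, a longer G1 toward activator loss, and lower gain alone gets no call.

Is this certain to remove the growth effect? I can rely on the steady timing for wild-type daughters at 30°C on carbon sources in that range. It isn't established for slower growth or every mutation that slows cells, so duration is a partial fix. Should a strain grow more slowly than that, I'll slow wild type to match with another medium and distrust minutes if its size-matched G1 changes. I'm ranking the panel by size-matched minutes, with gain in the next column.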